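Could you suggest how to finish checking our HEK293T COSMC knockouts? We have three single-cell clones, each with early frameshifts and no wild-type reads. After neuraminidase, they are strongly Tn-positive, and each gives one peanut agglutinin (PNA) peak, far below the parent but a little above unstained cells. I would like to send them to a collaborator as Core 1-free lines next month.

Hold off on that label, because the low peak may be real Core 1. The supposed pseudogene COSMC2 appears to stand in weakly for COSMC as the chaperone of C1GALT1, even in perfectly edited cells.

Stain a matched C1GALT1 knockout alongside them, again after neuraminidase, and use it as background in (clone − background) / (parent − background). If signal remains, delete COSMC2 specifically and see whether it disappears, since this mechanism rests only on lectin staining. Meanwhile, say "strongly reduced." If your collaborator needs none, send a verified C1GALT1 knockout.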